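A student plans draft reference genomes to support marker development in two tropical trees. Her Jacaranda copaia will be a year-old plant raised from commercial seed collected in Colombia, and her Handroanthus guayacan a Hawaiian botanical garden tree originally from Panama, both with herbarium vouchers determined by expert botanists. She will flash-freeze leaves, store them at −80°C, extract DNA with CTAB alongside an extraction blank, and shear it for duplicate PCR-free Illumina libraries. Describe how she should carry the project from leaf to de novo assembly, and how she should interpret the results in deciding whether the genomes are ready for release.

She should grind young leaves under liquid nitrogen and extract with CTAB, adding PVP and a reducing agent to control phenolics. After RNase treatment, she should check yield by fluorometry, purity by absorbance and integrity on a gel. The blank should contain no measurable DNA.

Could either genome end up under the wrong name? That would require an expert to have misidentified the plant, and nothing here suggests it. Both origins fit the species' ranges, and the vouchers keep the determinations open to inspection, so she can use the names as given.

She should shear the DNA to roughly 350–550 bp, prepare the duplicate libraries and sequence paired 150 bp reads to roughly 60–100-fold coverage. After adapter trimming, k-mer spectra will estimate genome size, heterozygosity and repeat content. If the duplicates agree, she can pool them and use an assembler suited to heterozygous genomes, such as Platanus. She should then remove redundant haplotigs, separate organelle sequences and filter microbial contigs using taxonomy, coverage and GC content.

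Short-read tree assemblies will be fragmented, and collapsed repeats often leave them smaller than the estimated genome. Neither prevents marker development, which needs accurate, unique sequence around each locus. Useful rough targets are 90% complete BUSCO genes, over 90% of reads mapping back and high k-mer-based consensus accuracy. An oversized assembly with many duplicated genes at half the usual depth needs further haplotig removal, while many missing genes call for reassembly or more data.

If the assemblies are clean, largely complete in gene content and provide plenty of microsatellite or SNP loci with unique primer sites, she should release them as draft genomes of Jacaranda copaia and Handroanthus guayacan, together with the reads, provenance and voucher details.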